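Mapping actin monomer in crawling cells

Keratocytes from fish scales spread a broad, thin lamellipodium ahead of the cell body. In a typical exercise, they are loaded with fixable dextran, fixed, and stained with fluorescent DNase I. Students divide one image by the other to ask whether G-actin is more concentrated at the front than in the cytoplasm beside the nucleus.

This quotient also counts probe attached to mitochondria and filament pointed ends. To measure their share, extract living sister cells with Triton in cytoskeleton-stabilizing buffer, then fix them. Stain and image both sets identically. Excluding nuclei, calculate each region's residual fraction as mean extracted DNase I signal over mean fixed-first signal, after subtracting background. A higher fraction at the front could create false enrichment, whereas a higher one behind probably conceals real enrichment. Limited evidence places growth cones, with their organelle-rich centers, in the second category, but keratocytes need their own measurement.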